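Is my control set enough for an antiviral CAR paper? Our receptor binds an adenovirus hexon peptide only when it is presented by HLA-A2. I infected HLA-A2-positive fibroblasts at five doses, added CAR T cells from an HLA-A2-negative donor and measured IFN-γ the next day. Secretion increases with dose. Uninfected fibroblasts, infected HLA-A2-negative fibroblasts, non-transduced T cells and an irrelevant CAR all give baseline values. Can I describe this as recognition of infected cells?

Yes, report it as HLA-A2-restricted recognition of the infected fibroblasts, using the controls you have. Plot IFN-γ against infection dose, show the independent replicates and put the control curves on the same axes.

A rising curve becomes ambiguous when a CAR binds something exposed on virus particles, such as an envelope glycoprotein. Higher doses then supply more free virions, which may activate the T cells directly. That situation calls for wells of purified virions without targets, along with separate evidence such as surface staining and specific lysis.

Your receptor, however, needs a peptide held in HLA-A2. Adenovirus has no envelope and displays no HLA. Although its capsid is rich in hexon, intact hexon is not your CAR's ligand. A cell has to process and present it, and your donor's T cells lack the allele to do so. The fibroblasts are therefore the source, as the silent HLA-A2-negative targets confirm, and a virion titration is unnecessary.

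Keep the wording to recognition, since a claim about killing would need a lysis assay.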